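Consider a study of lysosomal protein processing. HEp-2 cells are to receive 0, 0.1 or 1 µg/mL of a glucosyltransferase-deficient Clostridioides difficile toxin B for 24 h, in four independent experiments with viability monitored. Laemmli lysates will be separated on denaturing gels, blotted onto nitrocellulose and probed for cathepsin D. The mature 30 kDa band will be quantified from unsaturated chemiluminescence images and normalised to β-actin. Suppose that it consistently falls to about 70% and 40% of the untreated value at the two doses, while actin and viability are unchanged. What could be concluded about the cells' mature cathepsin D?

I picture a cell spending a day with this toxin. It takes the protein into acidifying endosomes, but without glucosyltransferase activity there should be little of the usual Rho inactivation and rounding. The toxin can still bind and insert into membranes, so an effect on the endolysosomal system is plausible. Meanwhile, the cell keeps making procathepsin D, delivering it to lysosomes and cleaving it into the mature form, whose heavy chain runs near 30 kDa.

Is that cell still intact when sampled? Toxin B can cause necrosis independently of glucosylation at nanomolar concentrations, and 1 µg/mL is roughly 4 nM. But explaining a 60% fall relative to actin would require extensive damage, which is hard to reconcile with unchanged viability and actin. Once Laemmli buffer arrives, the lysosomes dissolve and their proteases denature, leaving little opportunity for selective loss during handling.

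I also wonder whether the band represents working enzyme. A cathepsin D molecule in a poorly acidified lysosome could be nearly idle and still blot normally. That matters for a claim about proteolysis, but the question here concerns how much mature protein is present. For the band to mislead on that point, treatment would have to hide the epitope on more than half of the denatured heavy chains without shifting them, and I see no likely mechanism for that.

I would conclude that the toxin lowers the cells' mature cathepsin D protein in a dose-dependent way, by roughly 30% at 0.1 µg/mL and 60% at 1 µg/mL after 24 hours, and that this does not require normal glucosyltransferase activity. The result is consistent with impaired lysosomal processing, although reduced synthesis, increased secretion or faster degradation could also produce it. The precursor and intermediate bands would help distinguish these causes, and an activity assay would be needed only to extend the claim to enzyme function.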